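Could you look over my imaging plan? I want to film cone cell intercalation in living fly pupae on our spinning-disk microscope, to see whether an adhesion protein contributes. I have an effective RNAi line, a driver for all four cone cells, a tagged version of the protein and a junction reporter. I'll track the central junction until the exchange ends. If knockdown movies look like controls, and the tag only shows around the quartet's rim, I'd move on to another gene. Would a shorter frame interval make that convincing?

Faster imaging would still show you four equally depleted cone cells. Hibris knockdown in that arrangement has little effect, yet restricting it to the cells losing contact blocks the exchange in a sizeable minority of clusters. You need to vary which cells are depleted.

1. Keep the candidate even if its signal is confined to the rim. Hibris and its partner Roughest both sit there and are undetectable between cone cells.

2. Express your RNAi in marked clones, using a marker you can distinguish from the junction reporter. Choose fields containing unmarked, partly marked and fully marked clusters.

3. For each cluster you film, record the status of the four cone cells and both primary pigment cells. Make the stack deep enough to identify all six. Roughest loss from both pigment cells disrupts most exchanges, although Hibris knockdown there does not, so you can't assume which position will matter for your protein.

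4. Sort the movies by depletion in the anterior and posterior cells, which lose contact, the polar and equatorial cells, which gain it, and the pigment cells. Distinguish one affected member of a pair from two.

5. Film until the wild-type clusters in that retina have finished, then score every tracked cluster as complete or defective.

6. Calculate the defective fraction for each class. Don't average all clone-containing clusters into one junction-length curve, because many clusters succeed even in sensitive classes and will dilute the failures.

7. Compare each mixed class with clusters depleted in all six cells. More failures in a mixed class means that uniform depletion hides an effect.

Such a result would show that an imposed difference disrupts the exchange, without proving that a natural difference drives it. Keep your present frame interval and spend the microscope time on clones.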